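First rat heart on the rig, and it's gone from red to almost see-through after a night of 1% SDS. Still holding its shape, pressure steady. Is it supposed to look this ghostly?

Yes, that is just how it should look. The red came from myoglobin and blood, and once SDS clears the cells, the remaining matrix is translucent white. A heart that holds its shape at steady pressure is what you want after a night of perfusion.

Shine a light through it and look at the septum and left ventricular wall, which clear last. If you see an opaque tan core, give it another couple of hours. If it is evenly clear, stop the SDS now, since further exposure only damages the matrix.

A common finish is 15 to 30 minutes of deionized water, 30 minutes of 1% Triton X-100 to help remove SDS, and then PBS for several days with frequent changes. Add antibiotics and be generous with the washing if you plan to seed cells. Keep the pressure no higher than it is now, and watch for bubbles when you switch reservoirs, because air blocks the small vessels. Leave the cannula tied in and use it as a handle, as the heart will be floppy and hard to recannulate.

Take a photograph now as a reference for later runs. After washing, confirm the result with H&E or DAPI and a DNA assay, aiming for no visible nuclei and under 50 ng per mg dry weight.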